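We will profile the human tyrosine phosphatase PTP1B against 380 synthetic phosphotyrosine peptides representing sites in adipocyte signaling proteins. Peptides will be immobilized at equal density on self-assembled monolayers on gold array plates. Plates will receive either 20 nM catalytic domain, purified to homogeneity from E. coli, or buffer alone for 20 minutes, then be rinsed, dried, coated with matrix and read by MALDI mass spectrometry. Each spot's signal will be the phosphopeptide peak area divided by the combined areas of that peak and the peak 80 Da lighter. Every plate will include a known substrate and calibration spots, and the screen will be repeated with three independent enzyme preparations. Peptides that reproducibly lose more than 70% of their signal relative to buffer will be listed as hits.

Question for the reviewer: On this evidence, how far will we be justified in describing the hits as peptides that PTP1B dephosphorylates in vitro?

A loss of 80 Da corresponds to removal of the phosphate group, and the proposed signal compares substrate and product within the same spot. Uneven matrix, variable laser yield and material lost in rinsing should affect both peaks together. Proteolysis would produce other masses. None of these readily imitates a hit.

Phosphopeptides can shed phosphate in the spectrometer, but phosphotyrosine is comparatively stable, and any such loss would also occur on the buffer plates. Spontaneous hydrolysis in 20 minutes is negligible and is covered by the same comparison.

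A contaminating bacterial phosphatase could recur in all three preparations, so replication alone does not exclude it. However, even a 1% impurity would be present at only about 0.2 nM. It would have to be a highly efficient phosphatase that happened to copurify, while PTP1B, whose activity on phosphotyrosine is not in doubt, is a hundred times more abundant. With homogeneous protein, I consider that explanation remote.

Unequal ionization has a larger effect on the numbers. If the product were detected three times as efficiently as the phosphopeptide, a 70% fall in signal would represent about 44% conversion. That is still substantial dephosphorylation, so the identity of a hit as a substrate survives even where the calibration spots do not capture its particular response.

The exposure determines what the list will mean. Converting 70% in 20 minutes at 20 nM enzyme requires an apparent efficiency of about 50,000 per molar per second. Good PTP1B substrates can exceed that by a hundredfold in solution. Reactions on a monolayer may be slower, but I expect many peptides to approach completion, making moderate and excellent substrates look alike. Peptides below the cutoff may likewise be slower substrates. This limits ranking, which the authors have not proposed, and does not weaken the positive calls.

I am confident that the authors will be justified in describing the hits as peptides dephosphorylated in vitro by the PTP1B catalytic domain, with the immobilized format stated. Whether the corresponding proteins are targets in adipocytes is a separate claim that their wording does not make. The screen should proceed as designed.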